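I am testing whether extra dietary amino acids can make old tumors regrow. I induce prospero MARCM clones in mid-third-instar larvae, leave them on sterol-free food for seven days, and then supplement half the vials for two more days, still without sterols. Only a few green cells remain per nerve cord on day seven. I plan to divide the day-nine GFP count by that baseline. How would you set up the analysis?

First replace that baseline, because it probably misses many surviving cells. A week into extended larval life, late-induced prospero neuroblasts look quiescent, and many have lost GFP but still contain Miranda. Your tumors may never have regressed. If supplementation restored GFP expression, you could also record regrowth without a single division.

1. Induce sparsely and collect on days three, seven and nine, with uninduced siblings on each diet.
2. Label Miranda, GFP, DNA and phospho-histone H3, and scan entire cords.
3. Find tumors using Miranda alone. Tally every cell in each continuous clump of extra neuroblasts, including those with nuclear Miranda. Skip lone cells at the normal positions seen in the siblings, and give totals with and without doubtful cells.
4. Calculate fold growth from those totals. Separately record the proportion that is green for each day and diet.

More Miranda-positive cells and more mitoses would support regrowth. A greener tumor with the same total would suggest renewed reporter expression.

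The clump criterion still lacks lineage-tracing support, so make sure day-three clumps match their GFP outlines and the siblings have none.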